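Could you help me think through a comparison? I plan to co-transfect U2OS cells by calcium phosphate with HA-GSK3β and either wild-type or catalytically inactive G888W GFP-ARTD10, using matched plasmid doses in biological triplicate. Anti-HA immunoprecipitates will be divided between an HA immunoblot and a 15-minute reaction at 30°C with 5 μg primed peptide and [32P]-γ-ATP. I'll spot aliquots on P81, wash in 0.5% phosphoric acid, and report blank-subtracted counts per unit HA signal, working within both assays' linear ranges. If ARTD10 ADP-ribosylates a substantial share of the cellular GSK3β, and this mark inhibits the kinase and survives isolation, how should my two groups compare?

The readout approximates activity per molecule of recovered GSK3β, so a misleading result with good blanks and linear assays would have to arise from something that the HA blot cannot distinguish.

One candidate is the mixture of modified and unmodified kinase on the beads. If HA-GSK3β came mostly from cells lacking ARTD10, inhibition would be diluted away. However, calcium phosphate precipitates usually deliver both plasmids to the same cells, and a substantial modified share that survives isolation is already assumed. The antibody recognises the tag, so it has little reason to select against modified molecules.

Another is a difference in regulatory phosphorylation. Active ARTD10 can impair cell growth and might indirectly alter inhibitory Ser9 phosphorylation, which also reduces activity towards primed peptides. To erase the expected difference, wild-type ARTD10 would have to activate the kinase by this route about as strongly as ADP-ribosylation inhibits it. Nothing here suggests such a compensating effect. A phospho-Ser9 blot would help in attributing the mechanism, but this possibility does not change the prediction.

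The wild-type ARTD10 group should therefore give fewer blank-subtracted counts per unit HA than the G888W group, which should stay near the uninhibited level. The fractional drop should approximate the share modified multiplied by the inhibition per modified molecule. As a rough illustration, modifying half the kinase and inhibiting that half by 80% would leave about 60% of the G888W activity.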